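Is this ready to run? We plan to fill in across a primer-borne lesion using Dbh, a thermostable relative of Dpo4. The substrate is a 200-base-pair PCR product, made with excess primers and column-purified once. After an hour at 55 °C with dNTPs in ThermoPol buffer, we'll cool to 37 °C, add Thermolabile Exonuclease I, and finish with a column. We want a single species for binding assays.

Buffer compatibility is the usual concern, but this exonuclease works in ThermoPol.

I'm more concerned that you rely on cooling to end one process before starting another. Lowering the temperature often leaves biological reactions running, and the original material is gradually replaced by their products. White cells called neutrophils, for example, begin dying within hours even in refrigerated cattle blood.

In your tube, polymerase, nucleotides and probably primers will remain together. Cooling also stabilises short pairings between primers. If Dbh extends them, the resulting dimers will resist the exonuclease, and your supposedly single species will include short duplexes that could compete for binding.

With Dpo4, this can happen despite the exonuclease being present, so polymerase and dNTPs must come out first unless primers are undetectable. With Dbh it is a suspicion. Split a pilot, digest half directly, and column-purify the other half immediately after the hot step. Return that eluate to 1X ThermoPol, and give both halves 0.5 µl of exonuclease per 100 µl for 4 minutes at 37 °C, then 1 minute at 80 °C. On native and denaturing gels, new short bands confined to the direct digest would confirm the problem. Until you know, put a column between bypass and digestion.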